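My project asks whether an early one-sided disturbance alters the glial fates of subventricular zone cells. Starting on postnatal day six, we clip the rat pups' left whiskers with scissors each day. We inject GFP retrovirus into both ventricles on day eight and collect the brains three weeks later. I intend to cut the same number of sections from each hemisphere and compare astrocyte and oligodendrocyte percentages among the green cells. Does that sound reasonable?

Yes, go ahead with equal sampling. Extra tissue becomes necessary when an insult such as hypoxia-ischemia kills dividing progenitors shortly before injection, leaving the retrovirus fewer targets in one hemisphere. Clipping whiskers changes sensory input without destroying those cells, so both sides should start with comparable infectable populations.

Choose matching section levels, score GFAP and GST-pi blind to side, and keep unclear cells in their own category. Compare the percentages as paired measurements within each pup, and give the underlying counts as you normally would.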